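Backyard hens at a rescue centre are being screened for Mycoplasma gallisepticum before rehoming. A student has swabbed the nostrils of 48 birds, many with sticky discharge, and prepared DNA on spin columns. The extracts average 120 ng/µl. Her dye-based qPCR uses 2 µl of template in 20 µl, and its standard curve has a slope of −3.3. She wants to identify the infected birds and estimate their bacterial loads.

Run every extract both undiluted and at 1:10, counting a bird as positive if either well amplifies with the correct melt peak.

Question 1. Why might the well with less template detect more infections?

Answer. Extracts of mucus and host cells can inhibit PCR even after column purification, sometimes abolishing the signal. Tenfold dilution sacrifices about 3.3 cycles but may remove a much longer delay. In sheep nasal extracts this can raise the number of positives severalfold, although the gain in hens must be checked directly. Her measured DNA amounts to about 240 ng per reaction, above the rough, unvalidated warning level of 200 ng. Diluting only the neat positives would overlook the very birds she is missing.

Question 2. How should she analyse the paired wells?

Answer. She should calculate ΔCq as diluted Cq minus neat Cq. About 3.3 is normal, and a clearly smaller or negative value indicates inhibition. Completely blocked samples have no ΔCq, so she must also count birds positive only after dilution and birds positive only without it. If the first group is larger, 1:10 is the better working dilution. If nothing is rescued and ΔCq stays near 3.3, she should use neat DNA. For an inhibited extract, the load is ten times the diluted well's estimate, provided that a further dilution or spiked control shows no remaining inhibition.

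Question 3. What is needed before a hen is reported as uninfected?

Answer. Two negative wells show only that shedding was not detected at the nostril. Dilution cannot compensate for a swab that collected too little target, so she should ask the vet for a deeper sample, such as a tracheal swab, and test it in the same way. She should also check a subset, including qPCR negatives, by conventional 16S PCR and sequencing. Sequencing is necessary because related mycoplasmas can produce misleading bands.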